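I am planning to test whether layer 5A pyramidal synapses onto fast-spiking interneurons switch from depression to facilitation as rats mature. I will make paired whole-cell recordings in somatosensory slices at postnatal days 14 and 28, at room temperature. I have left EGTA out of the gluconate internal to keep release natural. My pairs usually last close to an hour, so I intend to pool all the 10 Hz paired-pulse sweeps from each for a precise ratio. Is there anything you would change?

I would split each recording by time, because pooling could erase the switch you are looking for. Even without EGTA, dialysing these pyramidal cells seems to push release probability up. Expect the first EPSP to almost double over 20–30 minutes as failures and the paired-pulse ratio drop. In your older animals, slight facilitation can turn into slight depression.

1. Note the moment of break-in for both cells. Patch the interneuron first where possible, so that searching does not consume the pyramidal cell's first minutes.

2. At each age, record without treatment for about 50 minutes, with a spike pair every 7–10 seconds. Discard pairs whose access resistance moves by more than 15%.

3. Average every five sweeps and divide by the mean of the closing ten minutes to see where amplitude levels off.

4. Within each pair, calculate mean EPSP2/mean EPSP1 and the failure fraction for the first and last ten minutes. Larger responses with a decline in both point towards increased release. Failures are most informative in pairs that begin unreliably.

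5. Test which cell is changing, because postsynaptic effects can mimic those signs. After at least 45 minutes in one interneuron, bring in a fresh connected pyramidal cell. In separate experiments, keep the pyramidal cell and swap the interneuron. Renewed growth only after a pyramidal swap implicates the presynaptic side. That is what I expect, though the evidence is modest and the factor involved is unidentified. Avoid importing polyamine washout as the explanation from related synapses, since even the layer 2/3 counterpart does not share this drift.

6. Compare ages at matched times from the responsible cell's break-in. If you later add a drug, first allow 30 minutes of presynaptic dialysis and obtain 50–100 flat baseline sweeps.

Present early and plateau ratios separately, and check that the age difference holds in both. Base any claim about facilitation on the early window, which is probably nearer the undisturbed state.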